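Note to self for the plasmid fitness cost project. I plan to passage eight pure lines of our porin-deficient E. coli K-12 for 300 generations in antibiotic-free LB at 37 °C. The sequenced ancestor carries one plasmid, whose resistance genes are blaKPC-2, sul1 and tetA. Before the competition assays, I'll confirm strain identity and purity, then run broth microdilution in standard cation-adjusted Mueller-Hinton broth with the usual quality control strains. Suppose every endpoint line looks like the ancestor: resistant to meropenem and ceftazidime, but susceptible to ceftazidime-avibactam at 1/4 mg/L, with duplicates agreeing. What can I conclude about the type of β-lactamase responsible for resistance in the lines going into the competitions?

The ancestor is sequenced, and its only plasmid β-lactamase is KPC-2, a class A serine enzyme that avibactam inhibits. The lines will be passaged as pure cultures, so they have no donor of new genes. Resistance to meropenem and ceftazidime, with ceftazidime falling to 1 mg/L in the presence of 4 mg/L avibactam, is what retained KPC-2 should produce in this host.

Could a metallo-β-lactamase be hiding behind that result? Avibactam does not inhibit those enzymes, so one that was driving resistance should leave the combination MIC high. Low zinc in the broth can weaken their activity, but that would not explain resistance to ceftazidime alone and rescue by avibactam in the same medium. There is also no such gene to begin with, and point mutations will not turn KPC into a zinc enzyme.

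Avibactam also inhibits AmpC and OXA-48-like enzymes, so this pattern would not identify KPC in an unknown isolate. Here, though, OXA-48 has no source. Chromosomal AmpC could be overexpressed and combine with porin loss, but it would have to replace KPC and reproduce the ancestral profile in all eight lines without antibiotic selection, which is far-fetched. Porin deficiency alone would not explain the reversal by avibactam.

KPC itself could mutate, but nothing here selects for avibactam escape, and the MICs show no sign of it. A neutral substitution or a modest expression change could go unnoticed without altering the enzyme type. Likewise, plasmid-free cells could be present, because the carriers in an inoculum would still grow. That limits what the MICs say about plasmid frequency, but it does not change which enzyme protects the resistant cells. Contamination and assay error are already covered by the identity checks, control strains and duplicates.

I would conclude that resistance in the lines is due to an avibactam-inhibited serine carbapenemase, almost certainly the inherited KPC, and proceed to the competitions without additional enzyme typing. I am very sure of the enzyme type, while an unchanged blaKPC-2 sequence remains a strong expectation that these MICs cannot prove.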